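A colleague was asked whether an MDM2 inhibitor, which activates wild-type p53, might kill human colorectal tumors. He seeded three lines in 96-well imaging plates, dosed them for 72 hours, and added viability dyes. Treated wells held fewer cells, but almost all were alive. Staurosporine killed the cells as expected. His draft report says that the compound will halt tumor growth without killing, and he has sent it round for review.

The claim about tumors goes beyond these data, because growth on plastic can conceal p53-driven apoptosis. Staurosporine shows that the dyes detect death, but says nothing about whether this culture lets p53 cause it.

He should repeat the work with 3D culture as the main experiment and monolayers for comparison. He can embed about 5,000 cells per chamber in cold Matrigel and medium (3:2), set the gel at 37°C, and add medium. After two days of growth, he should apply inhibitor or vehicle for 72 hours, including p53-null cells to reveal unrelated toxicity.

Gels should stay intact for calcein AM and ethidium homodimer staining, as extraction may lose dead cells. He can report apoptosis if the dead fraction and cleaved caspase-3 in parallel gels both rise over vehicle, with death extending beyond the centers of large colonies.

This concern comes from Kras-driven mouse lung tumors, and findings elsewhere are mixed. His conclusion may survive, but he needs to test both formats and report each.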